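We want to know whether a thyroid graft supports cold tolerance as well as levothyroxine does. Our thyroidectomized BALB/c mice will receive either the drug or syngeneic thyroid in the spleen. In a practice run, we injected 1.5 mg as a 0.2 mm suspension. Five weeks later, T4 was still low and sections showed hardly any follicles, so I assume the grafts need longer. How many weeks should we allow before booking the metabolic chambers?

Change the preparation before choosing a date, or you may end up comparing levothyroxine with untreated hypothyroidism. Follicle counts can dip early, but thyroid cut to 0.2 mm is liable to vanish altogether. Fragments of 0.5–0.7 mm generally last. With splenic perfusion arriving in around two days, tiny pieces probably lose more through torn follicles than they gain in oxygen.

Keep your 1.5 mg dose, but deliver it as 0.7 mm pieces in 75–100 µL of 0.75% hyaluronic acid. They deform enough to pass the 0.6 mm bore of a 20G needle. Drop to 0.5 mm through 23G only if bleeding occurs.

Success has varied among labs, so verify this in a small pilot. Look for normal T3 and T4 at about four weeks, then remove the spleen. Falling hormones identify the graft as their source, and serial sections will show whether the follicles are healthy.

If the pilot passes, book the chambers for after week four, and confirm each mouse's hormone recovery before cold exposure.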